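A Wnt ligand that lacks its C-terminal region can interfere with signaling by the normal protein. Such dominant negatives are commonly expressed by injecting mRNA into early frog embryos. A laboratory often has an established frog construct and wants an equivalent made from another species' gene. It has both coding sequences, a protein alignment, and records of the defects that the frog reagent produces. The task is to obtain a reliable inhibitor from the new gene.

Choose the endpoint experimentally. Copying it by alignment, traditionally just after a conserved cysteine, can give a weak inhibitor even when the ending is entirely native. Human WNT11 accumulates poorly in frog embryos when cut at the aligned residue, 283, and inhibits better when cut at 271, which removes the cysteine. The same shortening weakens frog Wnt11b. Neither length nor the cysteine reliably predicts potency.

1. Build several truncations together: the aligned endpoint, one about 12 residues earlier, and other neighbors if affordable. Place the stop directly after the last native residue, because a foreign tail can largely abolish activity.

2. Inject equal mRNA doses into sibling embryos. Include the full-length ligand and the established inhibitor as references.

3. Run a western blot against an epitope shared by all compared constructs. Divide each band by its loading control, then by the corresponding ratio for the full-length ligand. Low abundance warns of weak activity. Non-reducing gels can check dimerization, but weak constructs may also dimerize.

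4. Score a phenotype that separates inhibition from overactivation. For Wnt11, inject dorsally and record pitx2c as left, right, bilateral or absent. Inhibition increases absent expression, whereas excess ligand mainly gives bilateral expression. Gastrulation defects and reduced β-catenin reporter activity occur with both. Select the construct that accumulates well and increases the absent class.

5. Check that candidate for reduced nodal1 in the left-right organizer. Plasmid injection gives later, lower expression that helps preserve this tissue. Rescue with wild-type ligand further supports specificity.

6. Set embryo numbers from each construct's pilot rates, since no dependable potency ratio links orthologs.

The evidence is limited to one ortholog pair overexpressed in frogs, and the link with abundance rests on semi-quantitative blots of the human proteins. Residue 271 is not a proven optimum, and other Wnts need their own comparison. A construct already validated in your system needs no screen.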